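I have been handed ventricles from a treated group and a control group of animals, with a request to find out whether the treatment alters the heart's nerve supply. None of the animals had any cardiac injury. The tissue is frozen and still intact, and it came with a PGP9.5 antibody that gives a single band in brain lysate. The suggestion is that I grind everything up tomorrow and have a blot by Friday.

Before I grind anything, I need to ask which cells would produce that band. PGP9.5 is UCHL1, and cardiomyocytes make it too. They stain less brightly than nerves but vastly outweigh them, so in an uninjured mouse ventricle I should expect about three quarters of the protein to be theirs. Injury would push their contribution higher. A large nerve loss could barely move my band, and neither a loading control nor the brain lane would warn me.

I need to see the fibers, so this is my order of work.

1. I will set aside tissue for sections first. Because it is frozen, I will cryosection and post-fix one piece to see whether the fibers survived.
2. I will stain PGP9.5 together with cardiac troponin T for muscle and tyrosine hydroxylase for sympathetic fibers, adding vesicular acetylcholine transporter if cholinergic supply matters.
3. I will image the same regions, depths and orientations in every heart, setting thresholds against myocyte staining in each group.
4. I will accept only fiber-shaped profiles outside myocytes. This is the crucial step, because measuring the brightness of whole fields would let the muscle back in.
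5. I will divide fiber area by myocardial area, average within each heart, and divide by the control mean. I will record myocyte size too, since larger cells spread the same nerves more thinly.
6. I will inspect the masks for stray myocytes and check that the second nerve marker supports the result.

If the sections fail, I can blot tyrosine hydroxylase against total protein and call it sympathetic marker abundance, since the amount per fiber can vary. Any PGP9.5 band gets labeled total myocardial UCHL1.

My estimate of the muscle's share rests on thin mouse evidence, and the remainder is not proven to be neuronal. I would need denervated or cell-specific knockout tissue before trusting any bulk marker.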